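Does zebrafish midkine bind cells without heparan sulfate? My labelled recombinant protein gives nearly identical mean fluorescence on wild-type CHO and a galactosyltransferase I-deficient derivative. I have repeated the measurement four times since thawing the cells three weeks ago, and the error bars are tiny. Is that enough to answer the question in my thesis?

Not yet, because repeats from one stock share its faults. A recently thawed mutant can carry heparan sulfate-positive cells that become the majority in weeks. If nine-tenths bind like wild type, only a tenth of the true difference survives.

Split your next harvest of each line between midkine binding and anti-heparan sulfate staining, with a viability dye and a secondary-only tube. Read the flow histograms, looking for a uniformly negative mutant and a positive parent. Should the mutant prove mixed, isolate a negative clone by limiting dilution and remeasure before claiming independence.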